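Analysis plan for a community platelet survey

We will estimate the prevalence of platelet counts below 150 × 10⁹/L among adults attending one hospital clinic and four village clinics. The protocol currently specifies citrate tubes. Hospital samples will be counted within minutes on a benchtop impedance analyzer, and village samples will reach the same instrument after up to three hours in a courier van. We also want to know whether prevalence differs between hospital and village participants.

Sample handling will be validated before any prevalence is estimated, because only the village tubes will be moved and delayed. On a Sysmex XN, three hours of gentle rotation clumps platelets in citrate or magnesium sulfate and lowers counts by about 30%, with little effect in EDTA. Citrate left standing loses about 15%. A van and our analyzer may give quite different figures, but a loss of that order would create an excess of low counts in the villages.

Anticoagulant. We will seek an amendment to use EDTA at every site, except for people whose platelets clump in it. Any citrate counts will be multiplied by 1.1, solely to account for dilution.

Validation. If citrate is retained, paired tubes from about ten donors will be counted immediately. One of each pair will travel the longest courier route, while the other stays upright and still. Both will be recounted at the same time. For each tube we will calculate 100 × (delayed − fresh) / fresh, and handling will pass if the mean lies within about ±4.5%. A clean smear will not substitute for this test, since the early fall in rotated citrate possibly involves aggregates too small to be scored.

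Response to failure. If transported tubes fail, we will eliminate the agitation, by counting locally if necessary. If stationary tubes also fail, we will shorten the delay. Waiting tubes will be inverted only at collection and just before analysis. Still magnesium sulfate with fluorescence counting is an alternative for unavoidable waits, but would require another instrument and its own validation.

Low results. Any low count from an agitated citrate tube will be reported with its handling and repeated on a fresh, promptly counted sample. We will apply no fixed transport correction, as losses from agitation vary widely between samples.

Primary analysis. We will calculate and compare prevalence using only counts obtained immediately or under handling that has passed validation.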